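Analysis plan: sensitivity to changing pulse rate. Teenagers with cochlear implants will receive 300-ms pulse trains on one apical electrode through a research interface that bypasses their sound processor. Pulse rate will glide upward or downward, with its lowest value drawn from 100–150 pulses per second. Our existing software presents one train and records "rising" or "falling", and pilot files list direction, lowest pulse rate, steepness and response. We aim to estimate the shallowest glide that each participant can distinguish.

We will replace the single-train task. Faster pulses sound higher, and listeners tend to label high sounds "rising". Randomizing the base leaves that habit intact, so steep falls, which start highest, can be mislabeled. A constant bias term cannot correct this.

Each trial will contain a random-direction reference, then its copy and its reversal in random order. All three will span base to base × 2^(0.3 × steepness), with steepness in octaves/s, so height favors neither answer. Participants will choose which of the last two differed from the first.

Steepness will vary in doublings, bracketed individually. Implanted children need roughly 2.5 octaves/s with acoustic sweeps, but that figure is tentative and may not transfer to direct stimulation.

We will fit trial-weighted Weibull functions of log steepness for each target direction, with Gaussian priors of 50 ± 10% for the floor and 0 ± 30% for lapses. Threshold will be where the two fitted accuracies, converted to z-scores, sum to 0.77, since higher criteria approach young listeners' plateaus. Curves that never cross will be reported as unmeasurable. Opposite accuracy trends against base for the two directions will flag remaining bias.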